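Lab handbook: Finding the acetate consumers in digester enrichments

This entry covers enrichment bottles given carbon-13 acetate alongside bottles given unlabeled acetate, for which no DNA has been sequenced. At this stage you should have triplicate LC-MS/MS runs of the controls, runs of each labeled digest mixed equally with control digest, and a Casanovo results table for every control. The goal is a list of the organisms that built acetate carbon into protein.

The usual shortcut is to search every prediction and trust the decoys, but wrong same-mass variants can beat both the decoys and the correct peptide. No later cleanup restores the displaced identification.

1. Pool predictions from controls only, because heavy labeling defeats de novo sequencing.
2. **Keep scores above 0.99 before searching.** This matters most, since eliminating rivals can recover more correct labeled peptides than it costs.
3. Disable cleavage, as the entries are already peptides. Search at a 1% false discovery rate and run MetaProSIP.
4. Search afresh at neighboring cutoffs, because 0.99 rests on few communities and trimming old results hides reassigned spectra. Maximize labeled peptides seen in two or more samples that match plausible reference proteins.
5. Add tryptic peptides from an absent organism to the database to estimate error as E(1 + 1/r)/(T + E). E and T count foreign and target identifications, and r is the foreign-to-target database ratio. Aim near 1%. Also track peptides matching no reference, since near-correct variants escape this check.
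6. Report lowest common ancestors with three replicated peptides, merging leucine and isoleucine because their masses are identical.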